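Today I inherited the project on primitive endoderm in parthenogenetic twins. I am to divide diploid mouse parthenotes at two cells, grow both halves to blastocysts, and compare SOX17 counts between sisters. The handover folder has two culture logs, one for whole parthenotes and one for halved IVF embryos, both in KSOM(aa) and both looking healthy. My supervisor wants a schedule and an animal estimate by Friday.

Neither log covers the embryos I will actually grow. KSOM(aa) can support each of those groups yet fail most embryos that are both parthenogenetic and halved, so borrowing either rate could leave me with hardly any pairs. I'll begin with SAGE 1-Step and a second commercial single-step human IVF medium, dividing shared activation batches to give each about 25 split parthenotes. Evidence for this problem is limited to one laboratory, so my own yield must decide. Friday's schedule gets the pilot. The animal estimate will follow, based on a lower confidence bound for the fraction of pairs making two blastocysts.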